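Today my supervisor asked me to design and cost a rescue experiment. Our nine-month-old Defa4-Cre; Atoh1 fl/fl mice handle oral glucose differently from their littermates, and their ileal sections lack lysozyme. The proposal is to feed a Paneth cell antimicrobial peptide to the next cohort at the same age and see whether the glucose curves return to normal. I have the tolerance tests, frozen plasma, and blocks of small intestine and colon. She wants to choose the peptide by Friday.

The rescue assumes that Paneth products are all these mice lack, and at nine months I doubt that. This cross can be Paneth-specific in young adults yet lose small intestinal secretory cells broadly later, with the colon preserved. That would include the enteroendocrine cells making GIP and some of the body's GLP-1, which bear directly on oral glucose handling. An antimicrobial peptide would not replace them.

I need to work through this before ordering anything.

1. I will set the nominal target, Paneth cells, beside the full set of Atoh1-dependent lineages. Paneth, goblet and enteroendocrine cells are all candidates for loss.
2. I will stain our blocks for chromogranin A, MUC2, DCLK1 and lysozyme, including proximal small intestine because GIP is mainly made there. This is the step that decides the purchase. Matching colon will be my positive control for the first three markers.
3. I will count cells per crypt-villus unit against littermates, keeping tuft cells apart because ileal ones can form without Atoh1.
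4. I will repeat the counts in 6–10-week-old mutants and their controls, adding ages in between if the pattern differs. Support for the late phenotype is slight and comes from animals with excess TNF, so I cannot assume its timing or completeness in ours.
5. If the older mice lack several lineages, I will describe their glucose phenotype as accompanying small intestinal secretory loss. They could still help us distinguish small intestinal from colonic hormone contributions.
6. I will test glucose tolerance in young mutants shown to lack only Paneth cells, and seek confirmation with Cre-activated DTA ablation, where recombined cells die and should leave no mutant crypts.

On Friday I will bring a budget for staining and a young cohort. The peptide order makes sense once the glucose phenotype appears in mice with verified Paneth-specific loss.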